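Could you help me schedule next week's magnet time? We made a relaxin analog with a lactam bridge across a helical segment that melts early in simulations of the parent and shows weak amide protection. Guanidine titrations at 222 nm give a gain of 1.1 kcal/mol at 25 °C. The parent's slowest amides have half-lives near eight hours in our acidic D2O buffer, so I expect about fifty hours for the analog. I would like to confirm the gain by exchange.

Build the schedule around a half-life close to eight hours, with fifty as a likely upper limit. Bracing a segment that melts on its own can move the CD curve substantially without making core opening much rarer. There are few precedents, so the plan covers both outcomes.

1. Match temperature, buffer and acidity across samples and titrations, and check for dimers at NMR concentration.
2. Record 1D spectra immediately after dissolving each protein. Some amides beside the lactam may show the largest slowing, although others may not change.
3. Collect 2D spectra of both at 2, 3, 4, 6, 8, 11, 14, 18 and 24 hours, then at 60 and 120 hours. Aim for 5% rate errors so that you can distinguish eight hours from ten or eleven.
4. Divide intrinsic by observed rates to obtain protection factors. In the EX2 limit, the most protected core amides give the global gain as 0.593 ln(PF_analog/PF_parent) kcal/mol.
5. If that falls well below 1.1, look for sharper lines and more helical shifts around the lactam, and for slower proteolysis.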